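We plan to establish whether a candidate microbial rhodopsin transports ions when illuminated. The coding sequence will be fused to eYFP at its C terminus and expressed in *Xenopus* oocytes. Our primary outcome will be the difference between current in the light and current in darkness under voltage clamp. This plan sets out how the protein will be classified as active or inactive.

Before any inactive classification, we will compare three versions in one oocyte batch: untagged, directly tagged, and tagged with the Kir2.1 Golgi trafficking signal before eYFP and the Kir2.1 ER export signal after it. All will have their native N terminus trimmed and share a leader of rat gastric H+/K+-ATPase β-subunit residues 1–105 followed by *Coccomyxa subellipsoidea* rhodopsin residues 1–10.

The planned fusion alone cannot support a negative. Direct C-terminal tagging abolishes or strongly reduces the oocyte photocurrent of the diatom pump FcR1, and even unmodified FcR1 can appear silent. The trafficking signal restores its current, most effectively with the leader. Whether our candidate shares this sensitivity is unknown.

Oocytes will receive 30 ng of cRNA and spend two to three days in 1 µM all-trans-retinal. A known pump will be the positive control.

If the direct fusion gives adequate current, we will retain it. If it alone fails, we will use either other version. If all three are silent while the control responds, we will withhold classification pending a surface-expression check or another assay.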